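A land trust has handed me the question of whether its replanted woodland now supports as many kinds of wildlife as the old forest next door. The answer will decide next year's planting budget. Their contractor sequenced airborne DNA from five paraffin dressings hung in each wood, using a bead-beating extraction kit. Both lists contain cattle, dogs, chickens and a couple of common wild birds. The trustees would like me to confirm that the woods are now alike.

I cannot confirm that from these lists. A weak workflow can pick up domestic animals perfectly well while missing the wildlife that would distinguish the woods. Grease sounds good for catching dust, but it does not guarantee usable DNA.

My priority is to resample with dry sterile cotton gauze and DNeasy Blood & Tissue. I might get twice the taxa that paraffin gives at its best, provided I change the kit as well. Going stickier with plate seals would invite stubborn off-target PCR products.

Each wood gets the same number of matching collectors, more than a dozen, for two days. I will extract them whole with an hour's lysis and no bead beating, then run general vertebrate primers alongside mammal primers with a human blocker.

For the budget decision I will set domestic species aside and compare wild taxa per collector and accumulation curves. Rising curves mean more sampling, and a missing species does not prove absence. Cotton's edge rests on slim evidence and may partly reflect area and mounting, which I can check with matched collectors and randomly assigned kits.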